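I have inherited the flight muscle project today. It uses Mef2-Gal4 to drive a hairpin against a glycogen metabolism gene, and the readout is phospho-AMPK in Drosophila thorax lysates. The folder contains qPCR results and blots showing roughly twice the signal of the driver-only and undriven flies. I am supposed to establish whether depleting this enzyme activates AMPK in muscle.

The natural first move is to order a second, non-overlapping hairpin and see whether it agrees. That would address sequence-specific off-targets, but any response to hairpin expression itself could appear in both lines. In neurons, even a hairpin with no fly target can lift head phospho-AMPK around two- to threefold. The evidence for that is narrow, and I don't know whether muscle behaves similarly. Neither existing control can tell me, since neither drives a hairpin.

So my priority is Mef2-Gal4 crossed to a luciferase hairpin, matched for background, vector, hairpin type and insertion site. I'll add two driven hairpins against genes unrelated to AMPK, retain the old controls, and raise everything together. Shared gels will give me phospho-AMPK, total AMPK and a loading control.

Luciferase divided by driver-only will estimate any artifact in thoraces. Knockdown divided by luciferase, with its confidence interval, is the result I'll report. If the knockdown sits among the control hairpins, the question stays open. If it clearly exceeds them, I'll confirm with muscle-specific CRISPR.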